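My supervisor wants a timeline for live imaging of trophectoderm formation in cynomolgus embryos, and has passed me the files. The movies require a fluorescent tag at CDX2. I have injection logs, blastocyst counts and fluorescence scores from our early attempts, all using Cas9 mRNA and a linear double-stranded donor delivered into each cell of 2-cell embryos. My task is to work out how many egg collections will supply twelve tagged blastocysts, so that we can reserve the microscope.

I should move injection to the zygote and measure the yield there before promising any dates. Extrapolating from these logs would build a probably poor injection stage into the whole calendar. Waiting for two cells pays off in mice, but in this monkey it is likely to cost a large share of the positives. Waiting for four, to get nearer genome activation, should be worse yet.

Here is the order of work.

1. We inspect the eggs from about six hours after sperm injection and inject 1–3 pl when two pronuclei can be seen.

2. We load the needle with 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor, after checking that its homology arms are around 800 bases long.

3. We include 100 ng/µl CasRx mRNA and three or four POLQ guides, each at 50 ng/µl. Briefly depleting POLQ leaves fewer breaks to microhomology-mediated end joining and more to repair from the donor. This might give about half as many positives again, though I will not bank on it.

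4. We share each of at least three collections between those guides and controls, compare siblings, and measure the depletion by quantitative RT-PCR.

5. We score tagged blastocysts against all embryos injected for culture, so losses stay in the estimate, and sequence across both ends of the insert.

6. I calculate the collections needed as 12 divided by the product of injectable zygotes per collection and tagged blastocysts per injected zygote, rounding up.

I will give my supervisor a range based on the variation between collections. The preference for zygotes rests on slim evidence, the best hour within that stage is unknown, and little is known about the genomic safety of the knockdown. If anyone wants to keep our old timing, it has to beat zygotes from the same collection. Until the new counts arrive, the microscope reservation is provisional.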